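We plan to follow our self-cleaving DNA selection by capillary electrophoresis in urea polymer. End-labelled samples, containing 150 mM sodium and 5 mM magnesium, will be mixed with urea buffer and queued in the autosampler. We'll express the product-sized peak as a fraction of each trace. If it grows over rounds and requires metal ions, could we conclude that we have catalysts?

Uneven injection is the usual concern, but your within-trace fractions handle it.

The weakness is that arrival time alone identifies your product, and unlike molecules can arrive together. On gels, an opened circular plasmid can hide in a linear plasmid's band, making two look like one. Your peak might conceal intact strands, overstating catalysis.

So no. In urea slab gels, salt lets some guanine-rich strands fold within minutes of cooling and run as product. They too need metal ions and can take over a selection. I suspect the same in capillaries. Add twofold EDTA over magnesium, ethanol-precipitate, wash with 70% ethanol, and dissolve in salt-free urea buffer with EDTA. Heat each sample at 90 °C for five minutes and inject immediately. Then put different dyes on either side of the cleavage site. Scission should separate them, whereas folding should leave both in the early peak.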